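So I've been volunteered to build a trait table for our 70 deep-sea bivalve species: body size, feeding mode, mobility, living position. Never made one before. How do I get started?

Start by running your names through the WoRMS Match Taxa tool, then make a spreadsheet with one row per species, sorted by family, since relatives share most of these traits. Ask whoever will analyse it whether it must match an existing scheme.

Otherwise, record maximum shell length in millimetres, which you can bin later. For feeding, use suspension, surface deposit, subsurface deposit, carnivorous and chemosymbiotic, adding wood feeding if needed. For mobility, use attached, sedentary, actively burrowing or crawling, and swimming. For position, use epifaunal, semi-infaunal, shallow infaunal, deep infaunal and boring.

Give each category its own column and score it from 0 for no affinity to 3 for strong affinity, then convert to proportions within each trait. This is called fuzzy coding, and it accommodates mixed habits. A single category per trait is enough for a purely descriptive table. Always enter unknowns as NA.

Good sources are original descriptions, Allen and Sanders's deep Atlantic papers, and Marine Bivalve Shells of the British Isles online. Many entries will have to be inferred from relatives, so record each source and whether it applies to the species, genus or family. Take care with thyasirids, because symbiosis varies even within genera. Many really are minute, but mark their maximum lengths as provisional if based only on cores or sledges, which may miss larger individuals that are sparse or deeply buried.

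Try ten varied species first and have a colleague check them before you do the other sixty.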